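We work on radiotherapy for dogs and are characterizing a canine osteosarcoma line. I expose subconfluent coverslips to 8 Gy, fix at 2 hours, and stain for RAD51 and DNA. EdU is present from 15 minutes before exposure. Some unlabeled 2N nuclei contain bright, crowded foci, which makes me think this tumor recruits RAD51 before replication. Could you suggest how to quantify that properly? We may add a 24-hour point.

The priority is to learn whether those nuclei were in G1 when irradiated. The G2 checkpoint can leak, and a cell damaged in G2 or mitosis yields two unlabeled 2N daughters. The evidence comes from human fibroblasts, so test your own line.

1. Titrate nocodazole around 50 ng/mL. Choose the lowest concentration at which unirradiated cells collect in mitosis with no anaphases or telophases.
2. Set up 0 and 8 Gy coverslips, each with drug or vehicle, maintained from 1 hour before exposure to fixation.
3. Measure about 200 EdU-negative, 2N interphase nuclei per group, in three independent runs. Record the positive fraction and, for crowded foci, total focus area multiplied by mean focus intensity per nucleus.
4. Subtract each group's own 0 Gy value, and check that drug-treated S/G2 cells still recruit RAD51.

An undiminished signal under the block supports your idea. Its loss suggests damage inherited through division, while a reduction suggests a mixture.

For 24 hours, follow cells by live imaging instead, because a long mitotic arrest causes damage itself.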